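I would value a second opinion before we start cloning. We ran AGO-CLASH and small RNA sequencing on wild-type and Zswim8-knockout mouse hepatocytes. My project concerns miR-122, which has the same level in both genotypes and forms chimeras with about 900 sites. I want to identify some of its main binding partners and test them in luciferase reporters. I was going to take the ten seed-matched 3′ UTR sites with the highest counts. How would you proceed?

I would use your ten. My answer would change if the miRNA accumulated without ZSWIM8 and you were hunting the RNA that destroys it. Such triggers can be buried beneath ordinary targets in mammalian libraries, so one filters for suitable duplex structure and conservation of both paired regions, then sorts on the predicted energy of the miRNA's 3′ portion alone. Even that approach has a mixed record between groups and should be checked against known triggers.

Your miR-122 level is the same in both genotypes, so there is no sign of that degradation to explain. Ordinary targets are what you want, and demanding extensive 3′ pairing would throw many of them away.

Rank the seed-matched sites by deduplicated chimera count and make sure the leaders recur across replicates. Clone each with its surrounding UTR sequence, alongside a version with a mutated seed match. Measure both with and without a miR-122 inhibitor. Counts also reflect expression and ligation efficiency, so let the reporters tell you how strongly each site represses.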